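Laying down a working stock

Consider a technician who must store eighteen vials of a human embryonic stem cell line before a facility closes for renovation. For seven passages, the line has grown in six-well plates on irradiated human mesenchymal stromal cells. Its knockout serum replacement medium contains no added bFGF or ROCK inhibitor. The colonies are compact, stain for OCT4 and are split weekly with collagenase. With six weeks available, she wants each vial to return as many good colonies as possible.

Custom would have her freeze clumps, because isolated pluripotent cells die readily. That rule depends on the culture system. On human mesenchymal feeders without bFGF, an Accutase single-cell suspension can produce more colonies after thawing than collagenase clumps. Dissociation creates many more potential founders and may let cryoprotectant enter more uniformly, although these explanations remain unproven.

A second custom, supplying bFGF to help the thaw, is harmful here. Recovery falls as the dose rises. Even without freezing, expect a routine dose to cost half or more of the colonies from single embryonic stem cells. Delaying it for two days avoids only part of the loss.

The procedure is as follows.

1. Use cultures already adapted to these conditions for several passages.
2. Wash each well with PBS and incubate in 1 ml of Accutase at 37°C until the colonies come apart readily. Begin with about nine minutes and adjust.
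3. Triturate gently and add about 4 ml of medium.
4. Strain out aggregates, count, and centrifuge at about 200 × g for five minutes.
5. Freeze the contents of each well in one vial by the standard DMSO method.
6. Recover on fresh mesenchymal feeders, without bFGF throughout. For counting, a vial can cover up to twelve wells.

The evidence is slender and establishes no reliable size of benefit, so a pilot should precede the bank. Freeze matched wells by the old and new methods, thaw each in triplicate, and score undifferentiated, alkaline phosphatase-positive colonies near day 12. Then compare the methods with this formula:

Yield per harvested well = mean colony count ÷ fraction of a harvested well seeded per recovery well.

Verify pluripotency markers and karyotype afterward. Dissociation can select abnormal clones, and trisomy 12 can arise during prolonged culture. Long-term quality and performance against EDTA harvesting are unknown, and the advantage should not be assumed for mouse feeders or feeder-free culture.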